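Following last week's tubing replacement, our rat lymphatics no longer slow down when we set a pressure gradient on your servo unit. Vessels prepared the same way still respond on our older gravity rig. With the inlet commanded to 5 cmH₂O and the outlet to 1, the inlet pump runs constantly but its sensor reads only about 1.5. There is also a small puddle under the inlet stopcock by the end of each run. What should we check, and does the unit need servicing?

The inlet stopcock or its new connection is almost certainly leaking, so servicing is unlikely to be needed. Your actual gradient is only about 0.5 cmH₂O, which explains the lost response.

1. Dry the stopcock, run the pump and find the drip with tissue. Reseat the fittings, check the tubing size and handle position, and replace the stopcock if cracked.
2. Flush out bubbles and zero both sensors at bath level.
3. Close the line at the cannula end and command 5 cmH₂O. It should hold with the pump nearly idle.
4. If it doesn't, check that the pump tubing is the right size and properly seated, then compare the sensor with a water column.

Contact us for service if the sensor reads wrongly or a dry, sealed line still won't hold pressure. Meanwhile, use the gravity rig.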